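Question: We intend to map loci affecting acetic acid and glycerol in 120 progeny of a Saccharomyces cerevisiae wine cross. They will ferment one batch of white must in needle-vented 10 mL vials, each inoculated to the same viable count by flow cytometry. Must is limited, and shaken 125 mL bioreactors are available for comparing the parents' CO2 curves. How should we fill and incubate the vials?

Best answer: Most people would fret about unequal inocula, but your viable counts take care of those. The harder issue is that shrinking a process changes its exposure to the atmosphere. Mixing that is harmless in bulk can substantially aerate a few millilitres. Minor metabolic branches may then shift a long way while the main flux looks much the same.

Here the main flux is sugar to ethanol and CO2, which your bioreactor comparison would test, while the traits being mapped are the minor branches. If you stretch the must with small fills and shake for uniformity, you could pass that comparison and still have misleading phenotypes. Added noise would hide weak loci, and some that you did find might concern oxygen response.

Spend the must on 5 mL per vial and incubate without shaking at 24 °C. Shaken vials tend to replicate less well, probably because of oxygen uptake. At 5 mL, expect shaking to add about 15% to glycerol and usually to reduce acetic acid. You can't extrapolate from that to 3 mL, where acetic acid and acetaldehyde can both greatly exceed wine values.

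This hasn't held in every lab, so try the parents and two progeny first, with six replicates per candidate condition. Choose by coefficients of variation for both kinetics and metabolites, and check for wine-like acetic acid, around 0.2–0.6 g/L.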